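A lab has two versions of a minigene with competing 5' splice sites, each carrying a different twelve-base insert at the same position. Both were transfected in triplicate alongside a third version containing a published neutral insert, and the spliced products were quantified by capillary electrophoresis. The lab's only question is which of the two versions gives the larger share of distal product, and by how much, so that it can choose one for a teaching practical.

Each measured fraction, distal / (distal + proximal), arises from the reporter's baseline B plus its insert's effect. Write the candidates as B + x and B + y, and the control as B + c.

Subtracting the control gives x − c. If the control hides an intronic suppressor, an equally active candidate appears inert, so claims of activity require several screened, unrelated controls.

This lab, however, wants only the difference between candidates, and (x − c) − (y − c) = x − y. The control cancels. Compare the two means directly, report a confidence interval, and choose the higher version.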